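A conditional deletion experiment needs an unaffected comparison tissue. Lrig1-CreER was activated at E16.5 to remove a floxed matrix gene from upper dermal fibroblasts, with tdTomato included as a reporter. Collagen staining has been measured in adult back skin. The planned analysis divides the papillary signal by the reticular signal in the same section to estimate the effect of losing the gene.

The reference layer may contain recombined cells. Sparse induction chiefly marks arrector pili and dermal papilla, but efficient induction extends to many sheath cells, reticular fibroblasts and occasional Sca1+ cells among adipocytes. Deletion in both layers could hide an effect in your ratio.

Measure the tdTomato+ share of PDGFRα+ cells in each compartment and mouse, since the extent is not well established. Confirm deletion directly, because reporter and target can recombine differently. Then compare each layer with the same layer in identically induced controls lacking the floxed allele.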